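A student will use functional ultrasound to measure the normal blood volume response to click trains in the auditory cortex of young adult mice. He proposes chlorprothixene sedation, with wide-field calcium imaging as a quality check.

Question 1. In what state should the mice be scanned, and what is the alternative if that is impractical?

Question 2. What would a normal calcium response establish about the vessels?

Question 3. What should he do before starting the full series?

Answer 1. Scan them awake. Failing that, use about 1% isoflurane, accepting larger, later dilation that doesn't represent normal coupling.

Answer 2. It would not establish that they respond normally. Chlorprothixene spares wide-field calcium but sharply cuts the sound-evoked dilation that raises blood volume. With only example recordings available, the expected shortfall is uncertain.

Answer 3. Because findings vary among labs, he should measure dilation in the same arterioles under all three conditions, on separate days. He should then collect his normal values awake.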